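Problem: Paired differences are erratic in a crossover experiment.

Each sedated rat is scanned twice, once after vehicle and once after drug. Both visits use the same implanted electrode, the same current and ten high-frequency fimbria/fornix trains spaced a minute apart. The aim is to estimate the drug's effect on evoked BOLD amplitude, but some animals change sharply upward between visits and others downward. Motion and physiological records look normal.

Likely cause: A rat can have afterdischarges at one visit and none at the next. They appear to occur in about half of sessions and accompany larger hippocampal responses even late in the run. Pairing cannot cancel a state that changes between visits.

Remedy: Hide the treatment codes and scale each hippocampal trace to its opening baseline, preserving slow changes. Mark every visit as prolonged or brief according to recovery after train one, and carry that mark to all regions. Convert responses to percent change from the preceding 12 seconds, then average trains five to ten. Fit amplitude ~ treatment × state with a random intercept for rat, retaining your usual period term.

Report state counts under each treatment alongside the ordinary paired result. If the drug alters which state occurs, within-state estimates may be biased.

Verification: The largest swings should belong mainly to rats that switched. If all visits share one pattern, leave them together and seek another cause. Support comes from small medetomidine experiments, so check the marker with field recordings where possible.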